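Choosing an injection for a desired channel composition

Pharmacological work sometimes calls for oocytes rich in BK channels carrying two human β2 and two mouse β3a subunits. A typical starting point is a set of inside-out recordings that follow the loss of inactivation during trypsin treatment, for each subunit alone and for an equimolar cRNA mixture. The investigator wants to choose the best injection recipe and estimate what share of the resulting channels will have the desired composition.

Under random assembly, that share is 6p²(1 − p)², where p is the effective β2 fraction. It peaks at three eighths when p is one half. Equimolar injection misses this peak because β2 outcompetes β3a roughly fourfold or more, although β3a expresses well alone. At p = 0.8, only about 15% of channels qualify.

The recipe therefore requires calibration. With β2:α near 1:1, inject β3a at 4, 8, 12 and 24 times the β2 amount, using one set of stocks and one oocyte batch. For each excess R, write p = s/(s + R).

Obtain digestion constants from the single-subunit patches, and set a = exp(−t/τ2) and b = exp(−t/τ3). Normalize steady currents to their fully digested values and fit all mixtures jointly to [1 − pa − (1 − p)b]^4, varying only s. Confirm that this fits better than segregation, p(1 − a)^4 + (1 − p)(1 − b)^4, which would yield no mixed channels.

The best recipe is then R = s. The predicted share remains approximate because independent assembly is unproven, and other subunits or hosts need their own titration.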